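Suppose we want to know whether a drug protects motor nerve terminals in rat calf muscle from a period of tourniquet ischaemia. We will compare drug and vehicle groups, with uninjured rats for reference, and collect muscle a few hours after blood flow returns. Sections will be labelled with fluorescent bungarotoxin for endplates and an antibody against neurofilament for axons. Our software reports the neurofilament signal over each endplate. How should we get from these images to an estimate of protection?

Start with what produces the image. An injured terminal can lose its neurofilament stain, or it can break into pieces that stay over the endplate and still stain. Each terminal is therefore normal, fragmented or absent, in proportions n, f and a, which sum to one.

If the average signals of these classes are Sn, Sf and Sa, an animal's mean signal is:

S = n × Sn + f × Sf + a × Sa

Protection raises n. When injury mainly produces absent terminals, S rises with it. But if injury mainly produces fragments and Sf is close to Sn, a large change in n barely moves S. The quantity to measure then is n itself.

Signal software can miss real protection in mice expressing complex gangliosides only in neurons, in diaphragm sections six hours into anti-GM1 and complement injury. Scoring shape detects it. Retained signal in fragments is the probable reason, although staining variation, thresholds or small groups could be hiding a real loss. In ischaemic rat muscle, this is something to check for.

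1. Define normal as distinct, continuous branches, and abnormal as fragmented or absent staining, before comparing treatments.
2. Stain and image injured and uninjured muscle together, without saturation.
3. Select endplates by bungarotoxin alone, so that the axon's condition cannot influence selection. At least 100 per rat is workable, though not a proven optimum.
4. Classify terminals blind, counting even bright fragments as damage. If uninjured terminals often look fragmented, repair the preparation or criteria first.
5. Run the software on those same terminals. This reveals whether it misses damage, without explaining why.
6. Confirm that the groups had comparable ischaemia, and read the scores alongside muscle function.

Keep the software if it clearly separates both damaged classes from normal. If many fragmented terminals read as normal, calculate 100 × normal terminals ÷ terminals scored for each rat, and compare groups with rats as replicates.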